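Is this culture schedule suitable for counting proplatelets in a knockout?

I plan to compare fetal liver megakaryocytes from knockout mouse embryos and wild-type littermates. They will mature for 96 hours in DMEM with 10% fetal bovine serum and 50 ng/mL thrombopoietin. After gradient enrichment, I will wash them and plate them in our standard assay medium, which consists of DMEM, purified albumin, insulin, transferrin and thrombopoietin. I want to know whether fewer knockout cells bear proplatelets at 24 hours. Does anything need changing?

The number of mature mouse megakaryocytes that form proplatelets can depend on the medium they spend the assay in. In at least some fetal liver and marrow cultures, fewer do so over 24 hours with serum than without it. Labs do not all find this, so someone who carries their serum-containing growth medium into the assay should compare counts and viability with and without serum before settling on a routine.

Your assay medium, however, contains no serum. Purified albumin is a separate ingredient, and your wash clears the growth medium before plating. Serum is present only during maturation, where it belongs. You have nothing to withdraw, and no reason to add a medium comparison to this experiment.

Run it as you describe:

1. Culture each embryo's liver cells separately for the planned 96 hours, using one lot of serum and 50 ng/mL thrombopoietin for both genotypes.

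2. Enrich knockout and wild-type cells side by side on identical gradients, so that handling does not differ between them.

3. Wash the cells and plate them in your standard assay medium, with equal numbers of live megakaryocytes per well and equal thrombopoietin.

4. Have someone code the wells, and decide beforehand what will count as a proplatelet.

5. At 24 hours, record proplatelet-bearing cells and total live megakaryocytes. Report the counts alongside the percentage, since a genotype that loses more round cells can appear better at making proplatelets than it is.

6. Repeat with independent litters, treating each embryo as a biological replicate and averaging its wells.

Compare knockouts with their own littermates processed on the same day, which keeps variation between preparations from being mistaken for an effect of the gene. Your schedule suits the question, so keep your assay medium and set up the timed matings.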